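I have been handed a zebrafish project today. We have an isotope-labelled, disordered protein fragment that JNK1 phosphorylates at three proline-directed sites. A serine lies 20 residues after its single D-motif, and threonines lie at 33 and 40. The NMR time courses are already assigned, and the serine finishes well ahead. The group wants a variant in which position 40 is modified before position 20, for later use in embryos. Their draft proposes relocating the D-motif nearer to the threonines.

My first thought was that the nearest site wins, but our nearest site is also our only serine. These data cannot separate the two explanations. Over roughly 13 to 43 residues downstream, I should expect acceptor identity and flanks to dominate, so bringing the motif closer would buy little. If relocation left the serine upstream, it would probably suppress that site so strongly that it might not finish.

I will leave the motif alone, make position 40 serine and position 20 threonine, and equalise their flanks while keeping the prolines. Flanks can override the serine preference, so if the order persists, I will try exchanging the original sites with their flanks attached.

For each variant I need to fit p(t) = 1 − exp(−kt), check completion and compare the rate constants. A ratio near ten would leave the late site about a fifth occupied when the early one reaches 90%.

The evidence is largely from c-JUN, and findings elsewhere are mixed. I will confirm reversal in our fragment by NMR before anyone injects embryos.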